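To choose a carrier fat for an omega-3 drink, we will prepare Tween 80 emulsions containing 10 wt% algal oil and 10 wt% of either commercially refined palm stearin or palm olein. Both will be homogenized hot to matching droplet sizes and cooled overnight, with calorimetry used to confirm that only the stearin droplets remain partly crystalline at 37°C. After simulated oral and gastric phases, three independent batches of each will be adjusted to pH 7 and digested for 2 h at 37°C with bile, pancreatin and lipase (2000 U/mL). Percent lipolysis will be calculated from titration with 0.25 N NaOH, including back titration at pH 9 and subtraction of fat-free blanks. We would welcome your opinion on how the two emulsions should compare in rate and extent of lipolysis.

Lipase works at the droplet surface and hydrolyses liquid triacylglycerols more readily than those packed in crystals. At 37°C, the olein and algal oil blend will be liquid, while the stearin blend will retain crystals rich in tripalmitin and other high-melting species. These are poor substrates and can also obstruct access to the remaining oil. Matching the starting droplet size, emulsifier and fat content makes this a fair comparison, and calorimetry verifies the intended difference in physical state.

Stearin releases more palmitic acid, and long-chain fatty acids are incompletely titrated at pH 7, so unequal ionization could imitate a difference in digestion. The back titration at pH 9 largely recovers those acids in both emulsions, however, while the blanks account for alkali consumed by bile and enzymes. Ionization is therefore unlikely to explain a gap in the corrected totals.

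Both emulsions should digest substantially, because lipase is plentiful and most of the fat is liquid even in the stearin droplets. Each should show a fast phase followed by a slower approach to a plateau, with the size of the gap depending on the solid fat content of the stearin grade. These totals describe all the fatty acids released from the blend.

The olein emulsion should digest faster and reach a higher percent lipolysis at 2 h, while the stearin emulsion should digest more slowly and less completely.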